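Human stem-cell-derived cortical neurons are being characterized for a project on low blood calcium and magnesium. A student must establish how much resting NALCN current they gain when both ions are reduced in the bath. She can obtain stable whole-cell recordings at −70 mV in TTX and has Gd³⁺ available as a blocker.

**1. Most people would simply measure the Gd³⁺-blocked response at rest. Why might that mislead?**

Gadolinium may also block a voltage-dependent outward current recruited by low divalents, which conceals inward NALCN current. Evidence comes only from one neocortical preparation, so she must check these human cells.

**2. What should she record and calculate?**

She should collect steps from −100 to −50 mV, without leak subtraction, in both solutions with and without 10 µM Gd³⁺. At each voltage, D is the response to lowering divalents minus that response under block. A straight plot aiming at 0 mV justifies using D(−70). A much more negative reversal calls for 0.7 × D(−100), which rescales the least contaminated point to the resting driving force. D/V should have plateaued by that point.

**3. May she write that NALCN contributes "at most" this amount?**

No. Her rough calculation presumes an ohmic channel. If NALCN loses conductance at negative potentials, as it can in cell lines, the real contribution could be considerably greater. Off-target block could instead exaggerate it, which knockdown would test.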